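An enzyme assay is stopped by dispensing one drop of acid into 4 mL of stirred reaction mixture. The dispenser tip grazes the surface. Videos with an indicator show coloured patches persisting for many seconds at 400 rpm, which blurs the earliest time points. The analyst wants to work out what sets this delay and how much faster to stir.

The grazing tip gives the acid almost no arrival speed. The filmed delay includes entering the circulation and then being distributed. Equating mgh with mv²/2 gives v = √(2gh), about 0.8 m/s for a 3 cm fall. That plausibly shortens entry, though the mechanism is unconfirmed. Distribution still requires adequate stirring, so falling may achieve nothing at low rpm.

Otherwise, mixing can become five to eight times quicker, against three to five for doubled speed. Therefore film three clamped heights at three speeds, four times each, and select a pair that is reproducibly fast.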